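More frequent readings ought to give a better record, or so someone tracking leaf fluorescence would think. But each reading requires an intense flash, and in bright cold, intervals under an hour reportedly inhibit Arabidopsis, possibly because damage outpaces repair.

A neurophysiologist may similarly trust a quiet, stable recording. Yet electrodes can undercount connections between hippocampal neurons, perhaps because ATP and GTP escaping from their tips dampen transmission beforehand. In each case, an apparently innocent part of measuring may suppress the function sought.

**Worked case**

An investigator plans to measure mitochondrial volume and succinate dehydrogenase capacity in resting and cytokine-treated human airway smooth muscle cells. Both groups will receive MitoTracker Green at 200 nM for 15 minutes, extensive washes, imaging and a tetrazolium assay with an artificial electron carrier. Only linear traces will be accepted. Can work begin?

Even the resting group is probed before testing, and identical handling conceals whatever that handling does. Staining takes the place of the flash or spill, and linearity reassures no more than a quiet recording. Resting capacity would probably read low, with no guarantee of equal bias after cytokine.

This loading can diminish the enzyme's maximal activity, notwithstanding washes and carrier. The investigator should substitute a 24-hour transduction with matrix-targeted GFP, which leaves activity detectably unchanged, and check 20–30 labelled against 20–30 unlabelled cells in each condition. Both groups need the same label, because GFP returns greater volume densities than MitoTracker Red.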